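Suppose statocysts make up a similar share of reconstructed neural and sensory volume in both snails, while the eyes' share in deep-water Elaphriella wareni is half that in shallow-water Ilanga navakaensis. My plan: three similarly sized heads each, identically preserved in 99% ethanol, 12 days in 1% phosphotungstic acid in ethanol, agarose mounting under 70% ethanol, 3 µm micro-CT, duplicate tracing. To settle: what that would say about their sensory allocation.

Ethanol and staining shrink soft tissue, and eyes need not shrink by the same amount as ganglia. However, both species get the same treatment at similar head sizes, so most of that bias is shared. To halve the share artificially, the eyes of one species alone would have to shrink by roughly an extra 20% in every dimension. That is unlikely for comparable organs that look intact in the scans. Tracing error is smaller still: for an eye roughly 200 µm across, misplacing the whole boundary by one 3 µm voxel changes volume by about 9%.

Shares must sum to one, so a fall in the eyes' share raises the others slightly. If the eyes went from 10% to 5%, for example, everything else would gain only about 6% of its previous share, which hardly affects the statocyst comparison. Three heads each can support a twofold difference if individuals separate clearly, though they could miss a subtle statocyst change. Two species cannot establish depth as the cause.

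The result would mean that E. wareni devotes about half as much of its neural and sensory volume to eyes as I. navakaensis does, while allocating about the same to gravity sensing. That fits reduced relative investment in vision in dim water, with no sign of compensatory enlargement of the statocysts.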